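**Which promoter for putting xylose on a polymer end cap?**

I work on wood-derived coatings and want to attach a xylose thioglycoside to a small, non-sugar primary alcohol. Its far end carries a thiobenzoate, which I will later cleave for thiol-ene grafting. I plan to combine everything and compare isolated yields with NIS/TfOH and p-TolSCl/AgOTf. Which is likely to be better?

**Best answer:** Both could fail if you combine everything. Thiobenzoate is a thioester, and these promoters probably attack its sulfur even far from the alcohol. Timing matters most. Give the donor 3 equivalents of AgOTf and just 1.0 of p-TolSCl at −78 °C. Wait until it disappears by TLC, meaning the thiophile is spent, before adding your alcohol and warming to −20 °C. That can turn traces into something like 70%. I'm extrapolating from sparse S-acetyl evidence, so confirm product mass and thioester survival on a small scale.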